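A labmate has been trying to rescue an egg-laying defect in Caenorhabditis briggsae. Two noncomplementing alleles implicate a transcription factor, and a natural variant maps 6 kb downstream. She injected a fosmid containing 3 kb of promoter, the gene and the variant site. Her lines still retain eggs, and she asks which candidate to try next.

She should keep this candidate. Mapping reveals only where strains differ, so her fosmid may lack essential elements that they share. She should co-inject overlapping fosmids, which can recombine in arrays, covering roughly 25–40 kb on each side, upstream included. Each goes in at about 10 ng/µL with a marker, alongside single-clone and marker-only controls. If only the mixture restores laying, she can trim each end and check that disrupting the gene abolishes rescue. Those distances rest on one C. elegans locus, so failure would justify going wider.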